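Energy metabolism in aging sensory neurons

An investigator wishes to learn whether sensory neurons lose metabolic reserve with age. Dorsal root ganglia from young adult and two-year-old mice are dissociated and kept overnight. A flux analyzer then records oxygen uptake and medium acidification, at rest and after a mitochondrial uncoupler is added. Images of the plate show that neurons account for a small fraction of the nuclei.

Each reading arises from the summed activity of the cells beneath the sensor, and those cells are far from equal. A cell with four times the diameter of another has about sixty times its volume. This probably explains why, in overnight adult rat cultures, non-neuronal cells can make up nine tenths of the population yet add little to either respiration or acidification. Purifying by default adds handling and may discard the largest neurons.

Support for this is narrow, so test it in mice at both ages. Seed onto uncoated plastic and, shortly afterward, wash some wells repeatedly with medium. Pilot the timing so that the loosely attached neurons leave while other cells remain. Assay washed and mixed wells together the next day, then count cells using NeuN and DAPI.

Divide each background-corrected washed rate by its non-neuronal count, multiply by the mixed wells' non-neuronal count, and express the result as a fraction of the mixed rate. Do this at rest and after uncoupling. If the fractions are too small to account for the age effect, retain the mixed preparation, checking that neuronal proportions match across ages. Otherwise, enrich the neurons.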